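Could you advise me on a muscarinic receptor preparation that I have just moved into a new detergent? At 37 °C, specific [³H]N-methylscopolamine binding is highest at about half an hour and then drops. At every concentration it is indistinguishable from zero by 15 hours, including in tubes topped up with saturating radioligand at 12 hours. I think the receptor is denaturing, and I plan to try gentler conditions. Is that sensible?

Yes, treat this as inactivation. A decline can mean slow redistribution toward lower affinity when it ends at a stable, nonzero level. That appears to happen with digitonin-solubilized M2 from Sf9 cells at 30 °C, which peaks early and needs about 15 hours with this radioligand. Your binding disappears entirely, and saturating ligand does not rescue it, so waiting longer cannot help. Lower the temperature, try a milder detergent, and repeat the full time course. If binding then rises and holds steady, incubate for the usual five dissociation half-lives or more.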